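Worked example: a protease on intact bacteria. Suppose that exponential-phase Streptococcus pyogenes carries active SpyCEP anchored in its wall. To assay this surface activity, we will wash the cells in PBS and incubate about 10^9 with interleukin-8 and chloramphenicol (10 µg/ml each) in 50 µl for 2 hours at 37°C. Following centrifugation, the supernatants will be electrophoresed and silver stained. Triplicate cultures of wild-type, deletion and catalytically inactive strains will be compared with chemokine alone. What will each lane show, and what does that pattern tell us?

The obvious expectation is that only wild-type cells will cut the chemokine. Each reaction contains 0.5 µg of interleukin-8, ample for silver staining. Chemokine alone should give a band at about 8 kDa, as should the deletion and catalytically inactive strains. SpyCEP removes the 13 C-terminal residues, so in all three wild-type lanes the intact band should be largely or wholly replaced by one at roughly 6.5 kDa. The small released peptide will probably not be seen. The deletion shows that cleavage requires SpyCEP, and the inactive strain shows that it requires the enzyme's catalytic activity.

Could enzyme shed during the incubation be doing the cutting? For that to overturn the reading, the wall-bound enzyme would have to contribute little compared with the released fraction. Here, washing removes previously released enzyme, and chloramphenicol in a buffer without nutrients largely prevents new synthesis. Anything shed must therefore come from the stock that the cells already carried. That stock is active, covalently anchored and present at about 2 × 10^10 cells per ml, with a small substrate that can readily reach it. Some shedding may add to the rate, but we are not measuring a rate, and the lanes would look the same.

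The straightforward reading holds. A shifted band in the wild-type lanes alone shows that washed, intact bacteria carry SpyCEP that cleaves interleukin-8.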